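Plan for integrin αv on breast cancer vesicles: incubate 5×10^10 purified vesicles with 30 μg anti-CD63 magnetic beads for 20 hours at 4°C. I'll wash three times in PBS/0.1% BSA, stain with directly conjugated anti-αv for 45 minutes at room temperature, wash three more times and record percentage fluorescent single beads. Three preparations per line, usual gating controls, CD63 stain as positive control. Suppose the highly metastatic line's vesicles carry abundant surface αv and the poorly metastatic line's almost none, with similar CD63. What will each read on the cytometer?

Let's start with what sits on one bead. If the beads are about 3 μm across, 30 μg is roughly two million, so we offer tens of thousands of vesicles to a surface with room for a couple of thousand. With similar CD63, both lines should load the beads well and about equally. Each event then reports the summed αv of many vesicles.

Could the beads light up without αv? Magnetic beads autofluoresce, and their coating can hold a little antibody. But we have BSA blocking, three washes after staining and a directly conjugated antibody, so there is no secondary to recognise the capture IgG. Vesicle autofluorescence is tiny beside that of the bead. To erase our contrast, background would have to rival a bead covered in stained integrin, which is unlikely. It should also be similar for both lines, so our gate accounts for it.

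Could the handling remove the signal? PBS and BSA contain no detergent to dissolve membranes, and cold capture limits proteolysis. PBS without divalent cations can change integrin conformation, but that mainly matters for ligand binding and conformation-sensitive antibodies. An ordinary anti-αv flow clone should still bind, and isolated vesicles cannot internalise it during the room-temperature stain.

Could summing make the low line look positive? It could if the residual αv added up to roughly a few hundred fluorophores per bead. With almost none present, we would more likely see a small shift or tail.

So we expect the highly metastatic line to give a clear shift, with most beads positive and possibly close to 100%. The poorly metastatic line should sit at or slightly above the isotype control, and both should be strongly CD63-positive. We should record median fluorescence too, because the percentage plateaus and describes beads, not the fraction of vesicles carrying αv.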